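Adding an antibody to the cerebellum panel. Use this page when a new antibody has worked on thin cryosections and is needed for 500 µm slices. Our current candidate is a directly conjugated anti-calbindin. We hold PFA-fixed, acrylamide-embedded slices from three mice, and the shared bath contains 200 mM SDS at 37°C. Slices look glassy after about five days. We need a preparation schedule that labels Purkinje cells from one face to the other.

1. Clear matched slices from each mouse for one, two or three days. Do not wait for glassiness, because labeling is generally best at one to two days and shallower by three, probably from epitope damage.
2. Wash for a day in PBS with 0.2% Triton X-100 to remove SDS, then heat in that buffer for one hour at 50°C.
3. Stain at 5 µg/mL and room temperature for just 18–24 hours, since a short incubation exposes penetration differences.
4. Collect complete stacks at fixed settings, because damaged slices can have normal surfaces and DAPI.
5. Segment every plane and correct for background by taking the mean inside the mask minus the mean outside.
6. Choose the time giving the deepest half-maximum signal while preserving brightness. Brightness matters because epitope loss reduces antibody depletion and can imitate good penetration.
7. Verify central labeling after a three-day stain, since the short test only ranks conditions.

Repeat this for every antibody, as few have been characterized and experience varies among laboratories.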